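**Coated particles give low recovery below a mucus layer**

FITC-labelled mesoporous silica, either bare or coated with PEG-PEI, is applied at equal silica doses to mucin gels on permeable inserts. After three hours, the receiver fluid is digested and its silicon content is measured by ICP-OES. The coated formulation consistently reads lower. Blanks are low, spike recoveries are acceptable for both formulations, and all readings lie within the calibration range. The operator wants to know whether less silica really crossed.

**Interpretation:** Yes, take the lower reading as less silica in the receiver.

A low result for this coating would be suspect if the amount had been inferred from fluorescein emission, because adsorbed PEG-PEI can strongly dim FITC in mesoporous silica. Here the instrument measures silicon. The brightness of the label never enters the calculation, so one silicon calibration serves both formulations and no brightness correction is needed.

**Action:** Process the data in the normal way.

1. Subtract the result for a particle-free insert carried through the same procedure.
2. Multiply the silicon concentration by the dilution factor and receiver volume to obtain the mass that crossed.
3. Divide by the mass of silicon applied, and compare the formulations across replicate inserts.
4. If you need to locate the remainder, assay the donor fluid, gel and membrane for a mass balance.

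Report the outcome as the percentage of applied silicon recovered below the gel. As with any elemental assay, that total includes dissolved silica as well as intact particles.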